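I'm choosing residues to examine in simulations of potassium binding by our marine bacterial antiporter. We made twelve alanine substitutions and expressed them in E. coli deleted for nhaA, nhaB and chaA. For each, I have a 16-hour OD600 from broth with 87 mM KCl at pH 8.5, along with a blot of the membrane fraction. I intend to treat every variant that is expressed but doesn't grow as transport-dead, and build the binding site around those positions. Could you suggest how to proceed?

Before modelling, rescore the variants at pH 8.0 with no KCl supplement. Your site depends on which ones are really inactive, and at pH 8.5 cells can fail despite having a functioning antiporter. You could end up building around dispensable residues. Lowering the pH alone won't solve this, because with 87 mM KCl the host grows at pH 8.0 anyway, and dead variants would look alive.

1. Mix 10 g tryptone, 5 g yeast extract and 23.8 g HEPES free acid for each litre. Titrate separate lots to pH 7.0 and 8.0 using Tris base, avoiding KCl, NaCl, KOH and NaOH. Rescue draws on the nutrients' own potassium.
2. Add wild type, empty vector, a confirmed K⁺/H⁺ antiporter and a Na⁺(Li⁺)-only antiporter to the panel. The last tells you whether a variant retaining only sodium transport could pass.
3. Raise precultures to OD600 1.0 in the pH 7.0 lot, then transfer a 1% inoculum into each medium.
4. Record OD600 following 24 hours at 37 °C. Your 16-hour endpoint could miss late starters.
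5. Trust the run only if the whole panel grows at pH 7.0, and pH 8.0 permits the positive control but neither negative. Failing that, allow for batch differences in trace cations by scanning pH 7.5 to 8.5 in small steps. Take the least alkaline setting that resolves the controls.
6. Give non-growers another test against the vector with 87 mM KCl. Support for these conditions is still slim, and a substitution could weaken potassium affinity without abolishing transport.
7. Confirm the active variants by acridine orange dequenching in everted vesicles, using sodium-free KCl, and include the inactive ones your model depends on. Tolerance of around 0.9 M KCl at pH 7.0 is only corroboration, as its window is small.

Then prioritise positions where the protein reaches the membrane but potassium exchange is lost or weakened.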